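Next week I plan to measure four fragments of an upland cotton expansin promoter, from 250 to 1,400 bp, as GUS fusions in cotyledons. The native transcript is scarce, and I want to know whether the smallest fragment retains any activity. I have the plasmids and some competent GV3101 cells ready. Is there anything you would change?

Yes, carry all four fragments and a promoterless control in LBA4404. Cotton cotyledons should give approximately tenfold more GUS with it than with GV3101, and fourfold more than with EHA105, so your smallest fragment is less likely to vanish into background. The evidence is limited, so check the advantage using your longest fragment.

The cost is greater activation of wound genes, which Silwet L-77 also causes. If a decisive deletion removes defense motifs, confirm that comparison using EHA105 plus 0.01% Tween 20, accepting lower readings for less interference.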